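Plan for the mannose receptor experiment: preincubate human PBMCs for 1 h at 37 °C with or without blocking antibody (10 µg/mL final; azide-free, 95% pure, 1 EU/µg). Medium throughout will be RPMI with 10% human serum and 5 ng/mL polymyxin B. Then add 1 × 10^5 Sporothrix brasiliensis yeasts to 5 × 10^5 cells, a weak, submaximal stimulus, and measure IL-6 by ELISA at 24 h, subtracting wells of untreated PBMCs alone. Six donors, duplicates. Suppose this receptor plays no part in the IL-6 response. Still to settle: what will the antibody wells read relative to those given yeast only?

Blocking an irrelevant receptor should change nothing, but the antibody brings 10 EU/mL of endotoxin, roughly 1 ng/mL LPS. That strongly induces IL-6 in PBMCs, especially with serum supplying LPS-binding protein. Polymyxin B is normally used at about 5–10 µg/mL, so 5 ng/mL is around a thousandfold too low to rely on. Only the antibody wells receive this LPS, subtracting untreated cells won't remove its effect, and the weak yeast stimulus leaves plenty of room for a rise. Use low-endotoxin antibody, correct the polymyxin dose, and add antibody-only and isotype wells. As planned, the antibody wells will read clearly higher than those given yeast only, possibly severalfold.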